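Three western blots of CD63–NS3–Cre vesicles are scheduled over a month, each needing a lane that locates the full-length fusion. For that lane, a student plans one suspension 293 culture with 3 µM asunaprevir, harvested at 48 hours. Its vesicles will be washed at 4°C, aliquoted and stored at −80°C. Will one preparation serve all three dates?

Model answer: Inhibiting a reaction during manufacture is risky when it must resume afterwards, because it may not. Here, cargo loaded under asunaprevir stays almost wholly tethered, even after 72 hours of warming, and the cause is unknown. Vesicles meant to carry free Cre are therefore made without the drug, cleavage apparently being slow enough to allow loading.

This lane, however, is meant to show intact fusion, which is precisely what inhibited production supplies. Its state is effectively fixed at isolation, so one preparation will serve. The student should keep the 3 µM asunaprevir, freeze three aliquots, and thaw one for each blot.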